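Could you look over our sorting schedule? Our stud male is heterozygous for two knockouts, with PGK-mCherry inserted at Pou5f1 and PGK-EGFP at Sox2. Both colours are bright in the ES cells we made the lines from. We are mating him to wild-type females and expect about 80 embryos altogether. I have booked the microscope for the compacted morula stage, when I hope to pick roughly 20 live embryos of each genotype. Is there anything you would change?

I would add a second session at about E4.5, because your morulae will probably fall into just two colour classes. Sharing a PGK promoter does not guarantee that two cassettes appear together. In early embryos, each can stay weak until its host gene is strongly transcribed, and brightness in ES cells tells you little about that timing.

1. Give each reporter its own provisional onset. Use strong zygotic expression of the host, ignoring maternal stores and trace transcripts. That means around the 8-cell stage for Pou5f1 and the blastocyst stage for Sox2.

2. Calculate each visible fraction as p = t × d. Transmission, t, is 0.5 here, and d is the fraction of carriers you can detect. In morulae, start with d near one for red and near zero for green.

3. Combine the colours. The loci are unlinked, so red only is pR(1 − pG), green only is pG(1 − pR), both is pR × pG, and dark is (1 − pR)(1 − pG). Expect about 40 red and 40 dark morulae, with half of each group carrying an unseen Sox2 knockout. Four groups of about 20 should emerge only after green comes on.

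4. Measure d in your first litters. Culture embryos individually beside known noncarriers, image them repeatedly, and then genotype them. The link to host timing rests on qualitative evidence from two loci, and fluorophore brightness and maturation could also matter.

5. Sort each colour at the earliest stage that separates carriers cleanly, which may be later than the first glimmer. Provisionally, split morulae by red, then split both dishes by green at E4.5.

6. Check that each colour marks about half the embryos. A shortfall suggests that carriers remain among your controls. Immunostain samples of positive and dark pools for OCT4 and SOX2, remembering that these carriers retain a working allele, so PCR must settle their genotype.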